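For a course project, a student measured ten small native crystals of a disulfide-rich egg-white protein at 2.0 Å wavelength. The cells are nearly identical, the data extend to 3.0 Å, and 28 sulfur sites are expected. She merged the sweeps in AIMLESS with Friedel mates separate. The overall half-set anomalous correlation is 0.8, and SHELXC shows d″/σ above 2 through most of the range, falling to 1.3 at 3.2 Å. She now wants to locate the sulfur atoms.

Question 1. When should a conventional merge of sulfur data be redone?

Answer. It should be redone when many nearly isomorphous crystals yield little anomalous signal. Differences of about 1% can disappear beneath residual scaling errors, leaving a correlation near zero and d″/σ near the noise value of 0.8. Merging everything in phenix.scale_and_merge, with local scaling and anomalous weighting, then comes before rejecting crystals or collecting more.

Question 2. Does that apply to her data?

Answer. It does not. Her correlation of 0.8 shows that the two halves of the data agree on the anomalous differences, and d″/σ stands far above noise. The signal has survived scaling, so she can keep the AIMLESS merge.

Question 3. How should she find and verify the sites?

Answer. She should run SHELXD with a 3.2 Å cutoff and up to 10,000 trials, allowing for each disulfide to appear as one peak at this resolution. She should take the best trial from a distinct high-scoring group in CCall against CCweak and check that density modification yields an interpretable map.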